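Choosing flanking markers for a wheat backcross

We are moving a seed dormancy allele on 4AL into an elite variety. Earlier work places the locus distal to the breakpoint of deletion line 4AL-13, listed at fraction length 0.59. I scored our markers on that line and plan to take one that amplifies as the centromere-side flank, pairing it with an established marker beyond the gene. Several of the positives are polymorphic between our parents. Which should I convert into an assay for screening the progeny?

Best answer: The usual shortcut treats anything retained by one deletion line as proximal, but that fails when the broken chromosome carries a reattached distal piece. Line 4AL-13 does carry one, from near the telomere. Both of your supposed flanks could therefore lie beyond the gene, and a single crossover could separate the allele from the pair. Fresh DNA would repeat the error, and one distal control marker would usually miss it.

Establish the positions before ordering assays.

1. Confirm that each candidate is on 4AL using euploid, nullisomic-tetrasomic and ditelosomic controls.

2. Score 4AL-13 beside at least two independent lines broken farther out, including one just beyond 0.59. With a breeding programme depending on this, I would use the whole series.

3. Accept a candidate as proximal only if it is present in 4AL-13 and every less deleted line. This is the decisive test. Absence from 4AL-13, with a consistent pattern elsewhere, means distal.

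4. If a candidate is present in 4AL-13 but missing from less deleted lines, position it from those other lines. Repeat lone exceptions, and give a group sharing the same exception its own bin. Checking only a larger deletion will not help, because absence there looks like an ordinary position between the two breaks.

5. If you have many markers, rearrange the lines to minimize cases where a larger deletion retains something that a smaller one lacks. Published fraction lengths are provisional, especially when close together.

6. Check the survivors against the genome assembly or a genetic map. Distal 4AL includes a segment from 7BS, so distrust a supposedly proximal marker with homoeologues on 7AS and 7DS.

Most of your positives will probably pass. Of those, convert the reliable polymorphic marker most tightly linked to the dormancy locus.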